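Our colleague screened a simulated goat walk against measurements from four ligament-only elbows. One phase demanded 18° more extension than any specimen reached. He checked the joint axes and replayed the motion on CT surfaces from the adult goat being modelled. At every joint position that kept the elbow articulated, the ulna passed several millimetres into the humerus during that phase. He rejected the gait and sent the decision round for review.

Most people would discard this gait and rerun the simulation, and here that is correct. A modest excess over cadaver limits is inconclusive when those limits might reflect gentle loading or the few individuals sampled, particularly in small cartilaginous joints. This pose, however, drives the ulna into the humerus in the modelled animal's own skeleton, and avoiding the overlap requires disarticulation. Neither more specimens nor higher torque would make that possible. Keep the rejection, cite bone interpenetration as the reason, and rerun with bone contact enforced.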